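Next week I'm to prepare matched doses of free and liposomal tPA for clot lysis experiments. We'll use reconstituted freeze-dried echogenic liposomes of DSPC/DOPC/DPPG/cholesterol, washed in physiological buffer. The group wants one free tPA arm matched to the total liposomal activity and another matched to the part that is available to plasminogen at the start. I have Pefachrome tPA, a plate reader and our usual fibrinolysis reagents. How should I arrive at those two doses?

The natural first move is to call the intact reading available tPA and the lysed reading total tPA. But these liposomes hold enzyme that cleaves Pefachrome while shielded from plasminogen and PAI-1. After washing, that is roughly 35–40% of intact activity, so I'd put too much into the arm matched to available enzyme. I need PAI-1 to separate the pools.

1. I'll bring liposomes and matched free tPA to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Fibrin stays out, as it partly protects surface tPA from inhibition.
2. I'll split each into four equal-volume tubes, receiving buffer (A), PAI-1 (B), Triton X-100 (C), or Triton and then PAI-1 (D).
3. I'll use 0.5% Triton and a twofold molar excess of PAI-1, giving each five minutes at room temperature.
4. I'll dilute 40-fold, and serially from there, in buffer with 1 mg/mL BSA.
5. I'll combine 100 µL with 100 µL of 2 mM Pefachrome tPA and take initial slopes at 405 nm. A plasminogen-coupled readout would miss the shielded pool in intact liposomes.

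The controls come first. Free tPA that resists PAI-1, or a high D, means I must fix inhibition or lysis. With both low, a substantial B is shielded enzyme and no reason to blame the inhibitor. B close to D means little is shielded.

Not every lab sees the same rise on lysis, so I'll check ours after dividing liposomal C by free tPA's C/A. If this corrected C is clearly above A, I'll take it as the total and first try 100 × [1 − (A − B)/corrected C] for percent shielded, an estimate still awaiting validation. Otherwise A is my total and 100 × B/A is the percentage. I'll record 100 × D/C as background either way.

Finally, I'll convert slopes to doses using the untreated free tPA dilutions, matching one arm to the total and the other to A − B.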